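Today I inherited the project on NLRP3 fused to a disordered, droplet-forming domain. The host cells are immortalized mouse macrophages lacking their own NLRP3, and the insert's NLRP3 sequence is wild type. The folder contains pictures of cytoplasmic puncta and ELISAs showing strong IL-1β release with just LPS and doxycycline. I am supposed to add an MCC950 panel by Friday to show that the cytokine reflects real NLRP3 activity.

An MCC950 response depends on the drug being able to hold NACHT shut. These droplets signal without a trigger, so crowding has probably loosened that state already. I should expect values near vehicle even at 10 µM, and neither the clean sequence nor dosing before expression is likely to help. Alone, that panel would wrongly suggest that NACHT is uninvolved.

What I need most is inhibitors with other mechanisms. Beside MCC950, I will run oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM. Each goes in 30 minutes ahead of LPS and doxycycline. I will sample around 11 hours later and plot percent of each line's own vehicle.

R258W cells on that schedule should respond to MCC950, which checks my stock. A trimerized pyrin domain will flag doses that harm priming, survival or downstream steps. I will also start cloning a Walker A version. If it is inactive and the other four drugs suppress the original, the signal runs through NACHT. I will describe loosening only as the likely explanation, since it rests on pharmacology in a few constructs.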